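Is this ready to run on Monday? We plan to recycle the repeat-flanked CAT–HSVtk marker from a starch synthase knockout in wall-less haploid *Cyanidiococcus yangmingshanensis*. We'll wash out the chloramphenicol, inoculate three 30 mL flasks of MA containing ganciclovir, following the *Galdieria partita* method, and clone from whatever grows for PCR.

One step rests on a drug's performance in another genus. That sensitivity doesn't always travel with the marker, and unless the unwanted majority dies, it can overwhelm the few cells you're after.

In your alga, ganciclovir only slightly inhibits cells with CAT–HSVtk, though no one has established why. Your flasks would fill with cassette-bearing cells, and the PCR screen would probably find no recombinants.

Replace it with 5-fluoro-2′-deoxyuridine at 10 µg/mL. Grow the knockout and wild type with and without drug, and include 5 and 20 µg/mL for this new strain. On day 7, most treated knockout cells should be dead while wild type survives. Don't discard the dead-looking flasks, because marker-free cells should grow out at about day 21. Then clone, use both flanking and cassette-specific primers, and confirm that the clones are sensitive to chloramphenicol again.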